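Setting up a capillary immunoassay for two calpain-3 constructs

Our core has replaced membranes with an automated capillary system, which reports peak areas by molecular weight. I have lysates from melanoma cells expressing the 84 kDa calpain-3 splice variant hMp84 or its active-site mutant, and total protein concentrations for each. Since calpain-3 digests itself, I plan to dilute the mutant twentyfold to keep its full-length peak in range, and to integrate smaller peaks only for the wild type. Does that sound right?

Best answer: Start both at the same dilution and integrate fragments in both. Your twentyfold guess borrows from muscle calpain-3, where autolysis dominates. The mutation removes only the cuts the enzyme makes itself, leaving its cleavage sites available to other proteases. For hMp84 in melanoma cells, expect comparable 84 kDa peaks and matching fragments, perhaps somewhat weaker in the mutant.

Run empty vector and both constructs from matched harvests, keeping attached and floating cells apart. Within the linear range, divide summed fragment area by fragment plus full-length area. If that fraction is unchanged in the mutant, suspect other proteases. A partial drop suggests both routes, and peaks that disappear depend on the construct's activity. Include cells lysed directly in an instrument-compatible denaturing buffer to exclude breakdown during extraction.

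Similar traces would not mean the mutation failed, since essentially only wild-type hMp84 harms these cells despite the shared fragments. This expectation rests on limited, qualitative blotting, and the other proteases are inferred, so run a short dilution series and test substrate cleavage separately.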